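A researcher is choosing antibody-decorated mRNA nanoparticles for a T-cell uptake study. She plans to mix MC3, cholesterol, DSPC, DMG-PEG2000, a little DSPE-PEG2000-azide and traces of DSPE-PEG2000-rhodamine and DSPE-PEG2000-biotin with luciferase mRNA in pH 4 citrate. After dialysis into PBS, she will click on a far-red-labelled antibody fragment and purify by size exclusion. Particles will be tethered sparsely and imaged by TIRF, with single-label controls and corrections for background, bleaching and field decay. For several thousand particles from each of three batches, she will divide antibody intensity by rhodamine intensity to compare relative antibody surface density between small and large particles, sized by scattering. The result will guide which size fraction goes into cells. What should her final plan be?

The comparison depends on whether rhodamine reports surface area. A dye dissolved throughout an MC3 particle would scale with volume, making small particles appear more densely decorated even at identical coverage. Here, however, rhodamine is carried on DSPE-PEG2000, whose hydrophilic chain favours the surface. It also shares its anchor and spacer with the azide, so the two should distribute similarly across sizes. Some burial or variation in PEG packing is possible, but the ratio is a reasonable proxy for relative surface density.

Loss of the reference during dialysis is a small risk. DMG-PEG is the readily shed component, whereas the longer DSPE anchors should stay put in protein-free PBS. Free antibody should be removed by size exclusion, and any remaining would lack a matching rhodamine spot. Stray PEG-lipid micelles could carry both colours, but would scatter far less than a loaded particle.

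The optics could also mislead, since the evanescent field illuminates large particles less evenly. Both labels occupy the same shell, so much of that effect cancels, and the field correction addresses the remainder. Energy transfer from rhodamine to the far-red dye is harder to exclude, because single-label controls do not reveal it. It should increase with antibody density, however, so it would tend to stretch a real difference without reversing the ranking needed here. Sparse tethering limits overlapping particles, and three batches will show whether a trend belongs to just one preparation.

She should proceed as planned, comparing the corrected ratios between sizes within each batch and choosing the fraction on a trend that holds across all three. The result will rank antibody coverage, and the T-cell experiment will establish how well that fraction is taken up.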